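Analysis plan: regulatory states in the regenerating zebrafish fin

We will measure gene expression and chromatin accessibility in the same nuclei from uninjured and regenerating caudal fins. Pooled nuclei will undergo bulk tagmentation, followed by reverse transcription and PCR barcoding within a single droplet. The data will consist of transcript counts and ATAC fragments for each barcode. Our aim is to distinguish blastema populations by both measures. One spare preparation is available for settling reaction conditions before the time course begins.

Default reaction. Before encapsulation, the master mix will receive MgCl₂, unamplifiable decoy DNA and a 3′-blocked oligonucleotide complementary to the Tn5 adapter, giving 4 mM, 1 µM and 0.5 µM respectively in the droplet. Reverse transcription will run at 42°C for 90 minutes.

Rationale. Selecting conditions by transcript counts alone would neglect accessibility. Moving from 2 to 4 mM MgCl₂ raises RNA yield but lowers the fraction of ATAC reads in peaks (FRiP), as does extending reverse transcription. Either additive returns FRiP to about its 2 mM value and preserves the RNA gain. Using both is at least as good, though it may be unnecessary. These effects are established for mouse fibroblast nuclei on one platform, so we will check them in fin.

Pilot.

1. We will tagment the spare preparation and divide it among three conditions, each in duplicate: 2 mM MgCl₂, 4 mM alone, and 4 mM with both additives.
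2. We will downsample to equal depth and score every library against one peak set.
3. We will apply no FRiP filter, since discarding poor nuclei would conceal the loss we are looking for.
4. We will compare FRiP and RNA UMIs per nucleus, judging differences against the scatter between duplicates.

Mechanism. The likely explanation is that magnesium reactivates residual Tn5 while free adapters prime unwanted amplification. The decoy is meant to capture the enzyme, and the blocker to occupy the adapters. Rescue fits that account, but magnesium could instead encourage mispriming with no new cutting. Our pilot cannot separate these possibilities, and the recipe is the same under either.

Decision. If FRiP matches across all conditions, the additives are optional for FRiP. If it drops at 4 mM and they fail to recover it, we will reduce magnesium or shorten reverse transcription, again scoring both readouts. If it drops and they recover it, we will use the full recipe throughout the time course.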